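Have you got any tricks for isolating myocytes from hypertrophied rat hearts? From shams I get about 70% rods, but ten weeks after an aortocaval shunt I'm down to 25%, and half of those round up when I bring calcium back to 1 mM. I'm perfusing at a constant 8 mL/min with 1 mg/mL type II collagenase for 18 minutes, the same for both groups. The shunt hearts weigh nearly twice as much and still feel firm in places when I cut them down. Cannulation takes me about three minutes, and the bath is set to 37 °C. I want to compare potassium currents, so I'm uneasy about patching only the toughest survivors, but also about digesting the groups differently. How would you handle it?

I'd digest both groups to the same endpoint. The firm patches suggest underdigestion, with shunt hearts getting half the flow per gram, and selecting survivors is a bigger bias than adjusting perfusion.

1. Scale flow to estimated heart weight, starting around 14 to 16 mL/min for shunts. Alternatively, use constant pressure near 70 cmH2O. Confirm 36 to 37 °C at the cannula, since faster flow can outrun the warmer.
2. Keep the same collagenase lot at 1 mg/mL and stop when uniformly soft, probably at 20 to 30 minutes. Try 1.2 mg/mL only if still firm. Patches that never blanch suggest bubbles, clots or a deep cannula.
3. Heparinize beforehand, keep the heart in ice-cold buffer and aim to cannulate within two minutes, as hypertrophied hearts tolerate ischemia poorly.
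4. Triturate gently, stop with 1% BSA, and restore calcium through 0.1, 0.2, 0.5 and 1 mM, allowing five minutes each.

Change flow first. Avoid adding protease, which can damage some potassium channels.

To test your concern directly, digest a few shams for the longer time and compare current densities. Sample the same region and layer throughout, because transient outward current varies across the wall, and record yield and capacitance for each heart. Shunt cells should be clearly larger if you're retaining the hypertrophied population.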